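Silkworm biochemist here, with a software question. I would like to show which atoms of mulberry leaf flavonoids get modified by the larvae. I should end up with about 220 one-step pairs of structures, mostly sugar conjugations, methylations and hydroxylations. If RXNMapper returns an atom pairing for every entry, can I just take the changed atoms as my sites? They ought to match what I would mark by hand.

Getting a pairing for every entry doesn't show that the pairings are right. RXNMapper can match an existing atom to a newly attached one, creating a bond change that never happened.

On MetaQSAR, a mammalian database, its labels are exactly the experts' about half the time. You get two thirds there with LocalMapper or maximum common substructure (MCS) alignment, which lines up the shared skeleton. You get over 90% with AutoSOM, which adds chemical rules to MCS. I wouldn't promise the same for insects, but if the gap holds, your figure would highlight plenty of wrong atoms.

Put about 100 pairs, hydroxylations included, through RXNMapper and MCS, and open the maps wherever the sites differ. If that seldom happens, stay with RXNMapper, bearing in mind that both can depart from your judgement. If its maps are fine but the labels aren't, fix the rules, for instance by marking only the atom gaining a neighbour, plus symmetry equivalents. If MCS fixes bad maps, use MCS. Where both fail, try remapping with the missing co-reactants, and mark the leftovers by hand.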